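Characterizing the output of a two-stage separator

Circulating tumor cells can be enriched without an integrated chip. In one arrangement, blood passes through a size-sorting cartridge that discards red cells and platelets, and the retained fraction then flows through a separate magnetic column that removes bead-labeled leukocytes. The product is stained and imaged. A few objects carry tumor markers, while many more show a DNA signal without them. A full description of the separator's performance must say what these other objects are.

Bare nuclei can be the largest class, far outnumbering erythroblasts. They sort with nucleated cells but lack surface antigens, so depletion and lineage antibodies both miss them. Stain with fluorescent concanavalin A, which binds the nuclear envelope, titrating on isolated nuclei and intact cells because surfaces also bind it. Score lectin-positive, lineage-negative objects as bare nuclei. Together with leukocytes (CD45/CD16), erythroblasts (glycophorin A) and megakaryocytes (continuous CD41), they can explain over 90% of background. Evidence across instruments is limited, so measure your own proportions and confirm absent cytoplasm in brightfield.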